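A mutant bacterial protein can give a strong band on a blot and no glow at all on intact cells, with the very same antiserum. It seems never to have reached the surface. In fact it can be there and working, probably folded so that the antibodies find nothing to hold.

On immune cells, the receptor Siglec-1 can seem to multiply when surface sugars are trimmed away. Those sugars had been binding the receptor and keeping one antibody from it. In both fields, a change in exposure is easily read as a change in how much protein is there.

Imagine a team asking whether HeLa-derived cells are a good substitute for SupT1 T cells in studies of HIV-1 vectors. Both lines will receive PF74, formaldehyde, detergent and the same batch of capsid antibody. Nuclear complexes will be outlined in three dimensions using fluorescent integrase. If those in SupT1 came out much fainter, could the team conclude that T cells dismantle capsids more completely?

The faint complexes could be as well stocked as the dark bacteria. A host protein, CPSF6, coats nuclear capsids and obstructs antibodies, as the sugars do. PF74 dislodges it, but identical handling doesn't guarantee equal exposure, and the team could discard a useful model over a staining difference.

For reasons still unknown, SupT1 and activated primary CD4+ T cells need methanol in addition to PF74, while HeLa-derived cells need just one of the two. Every cell type, macrophages included, therefore requires its own pilot. For SupT1, the team should start with 15 µM PF74 for two hours, fix, and extract for ten minutes in ice-cold methanol. A gap caused by masking should then narrow. They should use the shortest effective pulse and compare nuclear spot counts with a DMSO solvent control, as laboratories disagree about spot loss. Since PF74 can open capsids and drive complexes from nuclear speckles, comparisons of integrity, DNA exposure and location belong in samples without it.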